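A rule worked out on one material carries that material's habits into its predictions. I've just read two examples. Fine copper powder, used to strip sulfur from sediment extracts, degrades some pesticides. Expecting similar damage from coarse, rinsed granules greatly overstates losses in solvent, probably because granules expose less surface.

Likewise, simple base-catalysed hydrolysis slows tenfold per pH unit, but dimethylaminoethyl acrylate polymers gain far less protection from mild acid, probably because neighbouring amino groups alter local conditions. Both forecasts make the newcomer too much like the original.

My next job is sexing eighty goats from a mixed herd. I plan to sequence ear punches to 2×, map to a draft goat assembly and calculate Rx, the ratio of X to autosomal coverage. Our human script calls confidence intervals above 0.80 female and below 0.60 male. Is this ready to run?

Those limits are borrowed too, and will expect goats to score like people, as the warning expected granules to act like powder. In sheep on Oar_v4.0, females average about 0.74 and males 0.42, even with good coverage, possibly through incomplete assembly. Human cutoffs leave typical ewes unassigned, and I suspect I could lose my does likewise.

Before calling anything, I'll plot all eighty values, look for two clusters about twofold apart, and put two cutoffs in the gap. Sheep start at a lower bound above 0.65 for XX and an upper bound below 0.50 for XY. Mine must come from the goat clusters, checked against herd records.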